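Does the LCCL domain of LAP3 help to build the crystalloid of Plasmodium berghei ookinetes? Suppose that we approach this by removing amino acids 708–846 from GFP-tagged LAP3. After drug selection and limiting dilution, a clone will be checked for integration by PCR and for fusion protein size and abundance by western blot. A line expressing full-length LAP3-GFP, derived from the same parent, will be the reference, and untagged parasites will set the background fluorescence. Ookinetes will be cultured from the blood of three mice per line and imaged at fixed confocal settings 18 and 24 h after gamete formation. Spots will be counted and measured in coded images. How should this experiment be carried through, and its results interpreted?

Let's imagine that we reached the wrong conclusion despite a correct PCR, a good blot and clean backgrounds. What could those checks have missed?

One candidate is the clone. Limiting dilution could capture an unrelated alteration, and all three mice would inherit it. But to fool us, it would have to spare gametocyte production, fertilisation and ookinete formation while disturbing this particular organelle. Chance defects in passaged lines more usually reduce sexual development altogether, which we would notice. With a shared parent and a short history, a crystalloid-specific accident is much less likely than an effect of altering a known crystalloid protein. A second independent clone would strengthen the result, but we can interpret the experiment without it.

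The other candidate is a general lag in development, since younger ookinetes have less completely assembled crystalloids. To mislead us, that lag would probably need to be hours long, and it would show as an excess of retorts. We can see that in the images we are already collecting.

So we carry on as planned. We time cultures from gamete activation, run both lines side by side, record conversion and compare ookinetes of matching shape. At 18 and 24 h we score the fraction with distinct spots, along with spot number, size and diffuse fluorescence, using one threshold set from the untagged parasites and treating each mouse's culture as a replicate.

If the fusion has the expected size and normal abundance, diffuse signal or smaller, scattered spots at both times means that the domain helps assemble LAP3 into crystalloids, and electron microscopy can tell us whether the organelle itself is missing. A defect at 18 h that resolves by 24 h means that the domain speeds assembly but is not essential. No difference means that it is dispensable at these times, possibly because other LAP proteins compensate. If the protein is much scarcer, we cannot separate the domain's role from reduced dosage.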